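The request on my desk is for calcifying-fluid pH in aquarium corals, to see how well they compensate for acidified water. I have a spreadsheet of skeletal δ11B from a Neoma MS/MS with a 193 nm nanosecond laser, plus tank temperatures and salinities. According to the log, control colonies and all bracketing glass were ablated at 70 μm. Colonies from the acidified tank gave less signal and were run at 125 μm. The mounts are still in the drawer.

Converting these values directly would probably flatter the acidified corals. Their beam exceeded the glass's, which on this instrument biases δ11B upwards, contrary to plasma-loading expectations. Higher δ11B means higher calculated pH, so the artefact would resemble compensation. Before calculating anything, I will have both groups and the glass rerun at one diameter adequate for the weakest skeleton, whatever their ablation rates, with other laser settings identical. The shift is too variable and too little tested to subtract. Once secondary carbonates return their accepted values, I can convert the new data to pH.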